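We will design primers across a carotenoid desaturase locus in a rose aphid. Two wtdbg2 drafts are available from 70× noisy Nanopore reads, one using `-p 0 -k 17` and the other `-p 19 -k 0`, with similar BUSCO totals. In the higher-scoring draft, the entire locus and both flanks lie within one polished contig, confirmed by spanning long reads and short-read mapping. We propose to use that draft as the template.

The target already lies in a complete, validated contig, which settles the choice. Discarding a run matters when sequence or joins are still needed: in one aphid, ordinary and homopolymer-compressed seeds can recover different genes and break at different positions, making comparison and merging worthwhile. Here the locus has no gap to fill or break to bridge, and additions elsewhere would leave its sequence unchanged. We will therefore keep the higher-scoring draft without merging and design the primers from that contig.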